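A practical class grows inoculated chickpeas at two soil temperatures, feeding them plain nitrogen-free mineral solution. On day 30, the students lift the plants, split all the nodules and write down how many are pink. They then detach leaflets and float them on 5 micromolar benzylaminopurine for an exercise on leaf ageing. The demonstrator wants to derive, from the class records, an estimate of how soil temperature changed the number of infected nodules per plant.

A pink count arises because rhizobia occupy a nodule's central cells and the developing tissue accumulates leghaemoglobin. Chickpea roots exposed to applied cytokinin for several weeks can supply a second source, pseudonodules that contain an unidentified pink pigment and no rhizobia.

For any plant, we can therefore write P = I + Q, where P is the pink count, I is the number of pink infected nodules and Q is the number of pink cytokinin-induced pseudonodules. Where Q may exceed zero, one observation cannot determine two unknowns, and infection must be established from cells in stained sections.

Here the benzylaminopurine touched only detached leaflets, after the nodules had been scored. The growing roots never met it, so Q = 0 and P = I. The ordinary colour count stands as the measure of mature infected nodules.

Sum P within each temperature and divide by the number of plants. The estimated effect is mean P in warm soil minus mean P in cool soil. Report it with a confidence interval based on the units independently assigned to each temperature.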